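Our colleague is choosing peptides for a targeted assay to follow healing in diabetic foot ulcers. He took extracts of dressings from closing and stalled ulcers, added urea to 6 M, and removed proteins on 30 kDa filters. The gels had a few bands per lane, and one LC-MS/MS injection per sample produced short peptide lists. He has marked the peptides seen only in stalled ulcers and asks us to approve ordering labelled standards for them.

The order should wait, because the shortlist rests on urea-only filtrates. That preparation misses many peptides, so good candidates may never have appeared, and those apparently confined to stalled ulcers may also occur in closing ones.

He should first re-extract one sample as three aliquots, each holding 280 µg of protein in 100 µL. Each receives 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, with final additions of 0.05% RapiGest, 0.1% trifluoroacetic acid, or neither. Following a 30-minute room-temperature incubation, he should filter at 10,000 g for 30 minutes, wash with 100 µL of buffer, and pool. Richer gel lanes with an additive would confirm that his preparation restricted the search. Support for the recipe is narrow, which makes this check worthwhile.

He should then reprocess both groups in the buffer giving the most unique peptides. Preparations and injections both need replication, since even duplicates may share only somewhat more than half their identifications. Standards can be chosen from the rebuilt list.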